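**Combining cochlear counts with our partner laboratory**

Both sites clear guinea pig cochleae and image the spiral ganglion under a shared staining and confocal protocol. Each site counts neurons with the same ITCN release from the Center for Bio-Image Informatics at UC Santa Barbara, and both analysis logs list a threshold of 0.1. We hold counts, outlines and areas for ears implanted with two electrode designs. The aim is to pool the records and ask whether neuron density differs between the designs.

1. Pool the counts without rescaling them. A conversion is needed when ITCN has run at threshold 0.0, reportedly the fixed value in the ImageJ website's version, because that inflates counts. Both logs show the Santa Barbara release at 0.1, so that cause is absent.
2. Keep about five mid-modiolar sections per region, leaving out any in which the electrode shadows Rosenthal's canal. Cells that cannot be seen would otherwise be scored as missing.
3. Express each result as 10,000 × count / area in µm², so that outlines of different sizes can be compared.
4. Carry out routine quality control by having a blinded reader count a few of the same outlines from each turn. This shows how well the software follows a human observer at each site.
5. Compare the designs using a mean for each animal, with site included in the analysis, because sections from one animal are not independent.
6. Record the software's origin, the 0.1 setting and the absence of a threshold correction, so that others can reuse the data.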